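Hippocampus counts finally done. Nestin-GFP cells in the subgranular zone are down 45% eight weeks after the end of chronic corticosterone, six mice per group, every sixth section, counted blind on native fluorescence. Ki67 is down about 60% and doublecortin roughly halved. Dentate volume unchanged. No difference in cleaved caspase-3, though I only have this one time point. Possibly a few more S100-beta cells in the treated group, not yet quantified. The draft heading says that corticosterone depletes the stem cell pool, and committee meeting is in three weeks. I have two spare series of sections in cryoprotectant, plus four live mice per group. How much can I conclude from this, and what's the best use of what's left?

You can conclude that corticosterone leaves a lasting reduction in proliferation and immature neurons, but not yet that it depletes stem cells. Nestin-GFP also labels intermediate progenitors, whose loss could explain much of the 45%, and native fluorescence can miss stem cells that have become dim. Caspase-3 at eight weeks says little about earlier death.

For now, I'd use the heading "Corticosterone persistently reduces Nestin-GFP cell numbers and neurogenesis", and proceed in this order:

1. Stain one spare series for GFP, Sox2, GFAP and S100-beta, piloting the antibodies on other tissue first. Count Sox2-positive, S100-beta-negative cells with a radial GFAP process, blind and regardless of GFP, then score their GFP. Fewer radial cells supports depletion. Normal numbers with weak GFP indicates reporter downregulation, while loss of only nonradial cells points to progenitors.

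2. Quantify S100-beta cells in those sections. An increase confined to the subgranular zone and granule layer would fit astrocytic conversion, whereas one extending into the hilus and molecular layer suggests a general glial response. Proving conversion needs lineage tracing.

3. Keep the second series as insurance until that works, then stain for MCM2, Sox2 and GFAP. Preserved radial cells with a smaller MCM2-positive fraction would indicate increased quiescence.

4. Hold the live mice until you have those counts. If radial cells remain, test whether they can be recruited, for example with a week of running and EdU labelling, protocol permitting. Running mainly stimulates progenitors, so score radial cells separately. Four per group is too few to split and makes this a pilot. If radial cells are reduced, use the mice for a later time point to test recovery.

The first two steps fit within three weeks, and radial stem cells per dentate, plotted by mouse, is the figure I'd take to committee.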